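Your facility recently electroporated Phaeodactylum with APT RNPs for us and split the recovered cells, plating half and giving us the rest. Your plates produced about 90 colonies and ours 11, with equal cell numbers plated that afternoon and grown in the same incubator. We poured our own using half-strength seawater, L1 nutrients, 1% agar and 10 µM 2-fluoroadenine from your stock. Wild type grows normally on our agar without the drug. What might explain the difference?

The plates are the likely cause, and my first suspect is adenine, which your recipe doesn't list. Including 5 mg/L alongside 10 µM 2-fluoroadenine can substantially improve recovery of fresh APT knockouts while unedited cells still die, though the mechanism is unknown. Ask us to check the recipe for that batch, since I can't confirm it from here. Wild type growing without drug wouldn't reveal this problem.

Next comes a difference in effective dose, from a dilution error or drug added to hotter agar in one lab. Our plates could be the weaker ones, so restreak and genotype about ten colonies from each set to check that the extra ones are real. Less likely, your agar brand or drier plates may be hard on stressed cells.

To settle it, have one person spread equal numbers of freshly edited, recovered cells on our plates, yours, and yours with 5 mg/L adenine, with no-guide controls on each medium. Rescue by adenine gives you your fix, provided the controls stay clear. Keep it out of routine cultures, as that dose harms wild type. If only ours work, copy our agar and seawater, add the drug at about 55 °C, or use our plates for the next run.

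Keep your current plates another two weeks for latecomers. Your 11 colonies may already be enough, as you usually need only two or three confirmed independent knockouts.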